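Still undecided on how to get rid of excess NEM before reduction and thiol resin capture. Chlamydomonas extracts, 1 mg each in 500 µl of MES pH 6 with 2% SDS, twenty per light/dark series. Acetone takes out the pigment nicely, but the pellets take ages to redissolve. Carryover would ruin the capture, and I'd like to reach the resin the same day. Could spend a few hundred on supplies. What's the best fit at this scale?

I'd use SP3 on carboxylate magnetic beads, which removes NEM and most pigment without a hard pellet. Twenty samples take about 90 minutes, and your budget should cover a few series. There's no need to raise the pH first, since ethanol drives protein onto the beads efficiently from pH 6 MES containing SDS and NEM.

In 2 ml tubes, add 5 to 10 mg of washed beads and ethanol to 60%, then mix for 10 minutes. Wash four times with 80% ethanol, resuspending fully and changing tubes once. Without drying the beads, elute in your reduction buffer with 1 to 2% SDS. Check recovery on a spare extract first, as algal material may behave differently, and remove DTT before capture, since it competes for the resin.

If recovery disappoints, keep acetone but dry for only two minutes and sonicate into SDS, as overdrying is the usual problem. Two passes through spin desalting columns also work, but cost more and leave pigment behind.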